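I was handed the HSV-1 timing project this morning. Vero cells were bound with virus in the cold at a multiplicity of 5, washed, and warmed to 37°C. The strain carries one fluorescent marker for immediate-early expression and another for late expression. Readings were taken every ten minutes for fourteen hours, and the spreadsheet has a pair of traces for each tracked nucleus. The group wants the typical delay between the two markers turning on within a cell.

Do I need to repeat the infection before analyzing this? Cells bound in the cold still begin expression hours apart, apparently in large part because of events after the genome reaches the nucleus. That causes trouble when a whole well is pooled and treated as one stage. For such an experiment, I would consider shifting to 39°C and raising the multiplicity to about 20.

But I have both traces for every nucleus, so nothing has been pooled. Each cell supplies its own starting point, and a cell that turns both markers on an hour later gives the same difference. Changing the heat or dose could also change the very delay I am meant to describe.

I will use the existing data. For each nucleus, I will estimate when each marker leaves baseline and subtract the immediate-early time from the late time. I will report the median and interquartile range for each well, along with how many cells were lost or never showed the late marker. The ordinary 37°C infection suits this question.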